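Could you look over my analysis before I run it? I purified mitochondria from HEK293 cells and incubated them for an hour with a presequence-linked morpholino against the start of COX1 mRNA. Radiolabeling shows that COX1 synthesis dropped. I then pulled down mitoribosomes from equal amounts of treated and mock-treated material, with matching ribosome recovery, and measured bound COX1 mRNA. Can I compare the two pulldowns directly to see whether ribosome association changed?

Yes, compare them directly. In cultured human cells, this block can rapidly deplete COX1 mRNA, which would exaggerate a loading defect. Impaired translation is the proposed cause, since an internal-site morpholino spares the transcript, although labs disagree on whether ribosome inhibitors lower it. You treated isolated mitochondria, where silencing leaves mRNA levels unchanged, and your labeling confirms the block. Divide the treated signal by the mock signal and report that as relative ribosome association. Because responses vary among systems and transcripts, check each target in your routine input sample.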